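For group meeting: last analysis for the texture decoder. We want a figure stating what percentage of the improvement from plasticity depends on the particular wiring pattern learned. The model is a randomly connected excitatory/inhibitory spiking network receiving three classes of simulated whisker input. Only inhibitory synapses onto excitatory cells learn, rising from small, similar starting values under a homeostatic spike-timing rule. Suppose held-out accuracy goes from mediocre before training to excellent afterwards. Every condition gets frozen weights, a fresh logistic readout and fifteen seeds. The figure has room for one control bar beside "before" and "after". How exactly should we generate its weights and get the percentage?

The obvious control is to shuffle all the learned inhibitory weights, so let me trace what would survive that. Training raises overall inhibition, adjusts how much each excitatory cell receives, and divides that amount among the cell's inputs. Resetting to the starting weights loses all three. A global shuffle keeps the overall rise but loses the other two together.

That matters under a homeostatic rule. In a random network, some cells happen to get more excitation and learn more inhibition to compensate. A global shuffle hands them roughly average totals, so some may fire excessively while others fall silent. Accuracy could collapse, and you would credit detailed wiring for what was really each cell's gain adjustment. But does decoding need even that adjustment? A collapse would show only that these weight values do harm when misplaced. Shuffling within cells would leave the question open, because it keeps the learned totals. Since inhibition starts small, the overall rise might be enough, and testing that takes a network that never learned.

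How well it will do cannot be worked out beforehand. It has been found experimentally that a random network at the trained excitation/inhibition balance can recover almost the whole improvement, while shuffled weights can do worse than no training. That evidence is thin and comes from an easy task, so your result could differ. Mismatched inhibition is also only the likely explanation for the shuffle's damage.

For your bar, draw new weights from the starting distribution for each seed. Scale all inhibitory weights onto excitatory cells by one factor, so that their mean equals the trained mean. Keep the whisker inputs unchanged, freeze the weights and fit a fresh readout. Compare firing rates, interval variability and correlations with the trained network, and retune that factor if the regimes differ.

Report 100 times (after minus matched) divided by (after minus before), with an interval over the fifteen seeds. Label it the improvement that overall balance leaves unexplained.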